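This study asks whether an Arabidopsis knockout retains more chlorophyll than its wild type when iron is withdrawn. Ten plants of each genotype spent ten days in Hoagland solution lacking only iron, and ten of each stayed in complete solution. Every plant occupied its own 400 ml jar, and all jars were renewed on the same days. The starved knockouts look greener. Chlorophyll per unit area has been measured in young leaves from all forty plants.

Extra greenness can mislead when one group is more crowded or receives less manganese and zinc, because these metals appear to enter through the induced iron-uptake system and intensify chlorosis. Here each plant had 400 ml to itself with both metals at full strength, so unequal supply cannot explain the difference. We will therefore run the usual two-way analysis of variance on chlorophyll per area, with genotype and iron as factors and the jar as the unit. The interaction, reported with its confidence interval, will show whether the knockout loses less chlorophyll.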